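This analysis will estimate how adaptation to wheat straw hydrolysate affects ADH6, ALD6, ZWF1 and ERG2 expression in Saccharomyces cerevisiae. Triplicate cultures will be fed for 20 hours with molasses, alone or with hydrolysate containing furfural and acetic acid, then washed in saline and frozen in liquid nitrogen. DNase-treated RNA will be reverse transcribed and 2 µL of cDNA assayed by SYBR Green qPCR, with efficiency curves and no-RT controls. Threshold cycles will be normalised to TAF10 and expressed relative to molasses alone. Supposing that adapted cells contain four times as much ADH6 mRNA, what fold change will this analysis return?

What I get from this calculation is the change in ADH6 divided by the change in TAF10, so I should ask whether the reference could move. If hydrolysate doubled TAF10, a true fourfold increase would read as twofold, and TAF10 would have to rise fourfold to hide it altogether.

I see little reason to expect that. TAF10 encodes a subunit of the general transcription complexes TFIID and SAGA, and it is a well-established stable yeast reference across carbon sources and growth conditions. It has no particular role in furfural reduction or acid tolerance. Both cultures are also fed on molasses and harvested at the same time, with gradual feeding limiting inhibitor exposure. A shift of a few tenths of a cycle seems plausible, but that would alter the estimate by only roughly 20–30%.

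I also wonder about the saline wash, because yeast transcripts can turn over within minutes once the inducer is removed. Losing much of the difference would require a prolonged, warm wash, and nothing here suggests one. A brief, cold wash followed by liquid nitrogen should preserve it. Differences in the amount of cDNA in each 2 µL cancel through normalisation, while the efficiency curves and no-RT controls cover unequal amplification and genomic DNA.

I expect the analysis to return about a fourfold increase in ADH6, corresponding to a ΔΔCt near −2 at close to 100% efficiency. Roughly three- to fivefold would be ordinary experimental variation.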